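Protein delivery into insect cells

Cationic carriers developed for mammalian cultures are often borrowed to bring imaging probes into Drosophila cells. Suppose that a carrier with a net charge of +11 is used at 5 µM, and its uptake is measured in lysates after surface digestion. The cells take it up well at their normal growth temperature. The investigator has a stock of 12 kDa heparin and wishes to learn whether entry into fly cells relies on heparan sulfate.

Test heparin over a range that runs from too few binding sites for the carrier to a large surplus. A single dose is tempting, on the reasoning that bound carrier cannot enter. Yet when carrier is in excess, long chains may pack it into micrometre-sized aggregates and increase uptake severalfold, probably through endocytosis. Surplus heparin restores inhibition.

Begin by converting each dose to micromolar chains, dividing µg/mL by kDa. The carrier concentration divided by this figure is R. Next obtain n, the carriers bound per chain, by calorimetry, or estimate it from charge. A 12 kDa chain bears about 55 negative charges, so here n is roughly five.

R therefore equals n at 12 µg/mL. A competition control needs R at n/3 or below, meaning at least 36 µg/mL. A suitable series is 0, 1.5, 3, 6, 12, 36 and 120 µg/mL. Where R is near or above n, uptake may move either way. Laboratories differ, and some peptides are inhibited even by low doses, so locate any crossover before settling replicate numbers.

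Examine carrier alone, a low-dose mixture and a high-dose mixture by dynamic light scattering. Apply mixtures without spinning or filtering, which would remove the particles in question.

Repeat any enhancing dose at 4 °C to block endocytosis, expecting inhibition. Use chilled carrier alone as the reference, because cooling may itself cost about half the uptake. Then, at growth temperature, substitute a fragment of about 20 sugar residues.

An increase that accompanies particles, reverses on chilling and is lost with the fragment can be assigned to aggregate endocytosis. It does not show that more probe reaches the cytosol, since lysates include endosomes. Nor does it exclude heparan sulfate dependence, which heparinase treatment can test.

The mechanism is inferred from limited work at 37 °C. Establish the thresholds in fly cells with your own medium and label, as a carrier that does not cluster may show only competition.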